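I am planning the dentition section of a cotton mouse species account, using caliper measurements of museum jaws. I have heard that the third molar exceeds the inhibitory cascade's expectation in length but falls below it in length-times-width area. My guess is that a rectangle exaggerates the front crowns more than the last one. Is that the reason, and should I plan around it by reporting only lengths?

The reversal is real in cotton mice, so plan for it, but keep the areas. Expect the third molar to average about a tenth over prediction in length and a little less than a tenth under in area.

Your explanation is possible but has not been demonstrated. Rectangles could overstate differently shaped crowns unequally, and whether traced outlines would also give the reversal remains open. You could explore that by tracing the same teeth. What is certain is that each area ratio equals a length ratio times a width ratio, so the verdicts can differ even for perfect rectangles. There is no established basis for preferring either measure.

Record maximum length and width for all three molars in complete rows. Using the same jaws throughout, compare M3/M1 with 2(M2/M1) − 1, first with lengths and then with their length-times-width products.

Give each direction in the account. If your specimens follow the known pattern, write that the third molar is "longer than predicted, but smaller in length-times-width area than predicted."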